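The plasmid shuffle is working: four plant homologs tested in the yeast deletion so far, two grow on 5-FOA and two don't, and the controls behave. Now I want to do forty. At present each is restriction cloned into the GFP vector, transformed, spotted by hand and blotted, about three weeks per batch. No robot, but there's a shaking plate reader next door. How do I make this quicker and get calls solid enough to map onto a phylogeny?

Move everything into 96-well format, clone by gap repair in yeast, and use the plate reader to measure growth after the shuffle. All forty should fit into one run of three to four weeks once the DNA arrives.

1. Order yeast codon-optimized fragments with 40 bp vector homology arms, dealing with any plant targeting peptides consistently. I'd make them untagged or add a small epitope, since GFP can impair homologs unequally. Include your original four as benchmarks, treating the two failures as provisional.
2. Transform about 50 ng of cut vector with a threefold to fivefold molar excess of insert using lithium acetate/PEG. Include a no-insert control, PCR-check colonies, and carry three per gene forward, sequencing the amplicons.
3. Grow overnight with uracil to allow loss of the covering plasmid. Spot tenfold dilutions by multichannel onto plates with and without 1 g/L 5-FOA, with the yeast gene and empty vector on each. Photograph on days three and five.
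4. Confirm that survivors are Ura-negative, then dilute to OD600 0.05 in 150 µL. Read every 15 minutes for 48 hours at 30°C with shaking, on two separate days. Fill edge wells with medium to limit evaporation.
5. Express growth rates relative to the yeast gene, and set thresholds for full, partial and no rescue beforehand. Repeat any gene whose clones disagree, and treat isolated 5-FOA papillae as likely escapers.
6. Blot only the weak and failed rescuers, using tagged versions. Score those without detectable protein as unresolved.

The negatives need most care, because each false one looks like an evolutionary loss. Retest them untagged, with a stronger and a weaker promoter, and at 25°C, which can help plant proteins fold. Do the untagged test even if the tagged yeast gene rescues fully, since a tag that the native protein tolerates may be too much for a homolog that only just does the job. Tagged positives can stand. Trust a loss most when related sequences agree.

If synthesis is too expensive, amplify cDNAs with tailed primers. Golden Gate is the better choice if you want verified plasmid stocks to move between several vectors.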